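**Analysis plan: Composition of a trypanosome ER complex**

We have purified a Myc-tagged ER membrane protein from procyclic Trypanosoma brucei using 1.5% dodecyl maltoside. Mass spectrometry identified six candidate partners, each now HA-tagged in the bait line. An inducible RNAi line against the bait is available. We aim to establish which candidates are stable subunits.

The primary outcome will be co-migration with the bait on native PAGE of mildly solubilized crude membranes, provided the complex remains intact. Both tag blots will be scored against untagged cells, because anti-HA can detect an unrelated band near 720 kDa in procyclics.

Controlled immunoprecipitations will run in both directions. We will load 1% of input, 5% of eluate for the captured protein and the balance for its partner. Reverse failures will carry no weight, since requiring reciprocity can eliminate most true members.

Any candidate lacking a native band will first be reexamined at decreasing detergent concentrations, extending below 0.08%, because a sharp bait band can conceal the loss of a subunit. Retagging will be considered only afterward.

We will then classify candidates as follows:

- Subunits reproducibly co-migrate and specifically co-precipitate in at least one direction.
- Provisional members only co-migrate.
- Associated proteins only co-precipitate.

Support for these rules is mixed across laboratories, and bound clients may qualify. We will check uncertain calls on native and denaturing blots after bait RNAi.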